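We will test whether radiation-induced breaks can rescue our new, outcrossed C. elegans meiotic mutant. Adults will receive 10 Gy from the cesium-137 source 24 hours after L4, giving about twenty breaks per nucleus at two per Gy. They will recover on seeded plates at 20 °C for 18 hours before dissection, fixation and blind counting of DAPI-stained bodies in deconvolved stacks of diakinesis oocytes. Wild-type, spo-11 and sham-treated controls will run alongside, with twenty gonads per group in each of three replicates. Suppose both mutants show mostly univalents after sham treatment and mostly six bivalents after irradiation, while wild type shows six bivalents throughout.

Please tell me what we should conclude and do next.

This outcome would point to a shortage of meiotic double-strand breaks. Radiation rescues spo-11 because its chromosomes can still pair, synapse and turn a supplied break into a crossover. A new mutant need not retain those abilities, but if it lacked them, extra breaks should leave univalents or produce fragments and clumps. Six well-formed bivalents are good evidence that the later steps work.

The timing could have misled, since an 18-hour recovery requires the scored oocytes to have been competent for crossing over when irradiated, and a new mutant's germline might move at a different pace. That would chiefly undermine a negative result, however. Here rescue occurred, and the sham animals exclude improvement with age alone. Radiation-induced fusions could also lower the body count, but about twenty breaks are very unlikely to convert twelve univalents repeatedly into exactly six normal-looking bodies. Blind counting across three replicates, with both controls behaving properly, makes a scoring artefact similarly unlikely.

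The remaining uncertainty concerns how far the claim extends. Rescue does not distinguish absent breaks from too few or mistimed ones, or show that the gene product acts directly with SPO-11. A defect confined to processing SPO-11-bound ends is also possible, since radiation breaks carry no attached SPO-11, although intact univalents in the sham animals make that less likely.

I would conclude, with reasonable confidence, that the mutant is deficient in initiating meiotic recombination and remains able to form crossovers when given breaks. The rescue experiment needs nothing added. Move on to RAD-51 staining of unirradiated mutant gonads alongside wild type and spo-11, where few or no foci would support the break-formation reading and indicate how severe the deficit is.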